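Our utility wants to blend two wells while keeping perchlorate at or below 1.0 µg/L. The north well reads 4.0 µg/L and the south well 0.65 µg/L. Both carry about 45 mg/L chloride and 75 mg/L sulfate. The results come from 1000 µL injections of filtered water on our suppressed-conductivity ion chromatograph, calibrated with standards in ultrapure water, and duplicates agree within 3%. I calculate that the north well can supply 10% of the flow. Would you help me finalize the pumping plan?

Your plan depends on the south well having room to spare, and it may have none. Perchlorate elutes on the tail of the common anions, and with large injections it can read 30–50% low around 1 µg/L. Duplicates share that error. The proportional loss shrinks at higher concentrations, so one correction cannot serve both wells.

1. Measure the bias on your instrument, since not every lab finds the same effect. Fortify a similar perchlorate-free water at 1 and 5 µg/L, and inject 1000 µL.
2. At each level, find recovery R as the fortified response over the equivalent ultrapure standard's response.
3. Estimate each well's concentration as its reading divided by the R for the nearest level.
4. Calculate the maximum north fraction as (1.0 − south) ÷ (north − south), using corrected values. If the south well's R is 0.65 or lower, that well alone reaches the target and no blend has any margin.
5. Before committing pumps, confirm both wells and a trial blend by mass spectrometry or matrix-matched calibration.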